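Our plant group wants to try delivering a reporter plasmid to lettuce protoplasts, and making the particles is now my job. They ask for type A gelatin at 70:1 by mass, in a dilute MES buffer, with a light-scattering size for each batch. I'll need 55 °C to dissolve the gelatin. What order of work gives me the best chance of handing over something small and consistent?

Ordinarily I'd add DNA the moment the gelatin dissolved, but that risks a coarse batch. Porcine type A gelatin at 100:1 in plain water forms much less uniform particles, over twice as large, when mixed at 55 °C instead of 37 °C. Whether buffer at 70:1 behaves likewise is an open question, and since waiting costs me only minutes, I'll assume it does. I'll dissolve hot, let the gelatin settle to 37 °C, add plasmid warmed to match, and vortex hard for a minute before sizing.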